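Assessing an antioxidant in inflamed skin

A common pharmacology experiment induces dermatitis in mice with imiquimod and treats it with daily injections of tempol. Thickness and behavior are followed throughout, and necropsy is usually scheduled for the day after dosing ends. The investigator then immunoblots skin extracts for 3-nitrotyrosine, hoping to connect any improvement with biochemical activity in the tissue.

A full day separates the last dose of a short-acting drug from sampling, and this gap can hide essentially its entire effect on the blot. Nitrotyrosine falls within 30 minutes of tempol injection but regains diseased levels by 24 hours, even as pathology improves. It therefore cannot be read as a running total of damage.

The remedy is to schedule euthanasia half an hour after a dose, either in a separate cohort or by adding an injection after the final thickness measurement. Vehicle animals follow identical cream and injection schedules, dosing is staggered, and skin is snap-frozen without delay. Additional groups at 24 hours test persistence.

About 50 µg of protein, extracted in 2% SDS with protease inhibitors, is blotted, and total lane signal is normalized to a loading control. Once disease is shown to elevate that signal, tempol is compared with vehicle at each interval.

The kinetics are only sparsely characterized. New regimens call for a pilot with early, intermediate and pre-dose sampling.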